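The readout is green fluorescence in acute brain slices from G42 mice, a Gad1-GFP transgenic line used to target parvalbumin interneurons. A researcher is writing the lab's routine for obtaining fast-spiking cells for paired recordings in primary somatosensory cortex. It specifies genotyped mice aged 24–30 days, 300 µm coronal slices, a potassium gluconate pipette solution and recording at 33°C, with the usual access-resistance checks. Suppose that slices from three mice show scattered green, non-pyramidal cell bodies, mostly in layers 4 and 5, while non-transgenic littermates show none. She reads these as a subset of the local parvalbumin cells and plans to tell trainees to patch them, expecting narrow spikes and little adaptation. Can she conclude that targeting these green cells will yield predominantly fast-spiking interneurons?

The first thing that could go wrong is that a Gad1 reporter might label interneurons generally, giving trainees a mixture of firing types. G42, however, is a transgenic line whose neocortical expression is largely restricted to a subset of parvalbumin cells. Scattered, non-pyramidal cell bodies concentrated in layers 4 and 5 fit that pattern. Many parvalbumin cells will be unlabelled, but she already allows for this, and her routine depends only on what the green cells are.

Could the fluorescence be something other than GFP? Damaged tissue can autofluoresce, but that would also appear in the non-transgenic littermates, which show no such cells. Seeing the same distribution in three mice also argues against one animal with unusual expression.

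The next question is whether parvalbumin cells will actually fire fast under her conditions. Immature ones have broader spikes and lower firing rates, which would matter in the first two postnatal weeks. By days 24–30, the fast-spiking phenotype is well established in somatosensory cortex. Cooling broadens spikes and caesium blocks the potassium channels that keep them brief, but recording at 33°C with potassium gluconate avoids both problems. Poor access could distort the waveform, and her checks cover that.

Finally, she has seen fluorescence but has not yet measured firing, so narrow spikes and little adaptation remain an expectation. It is a well-founded one, and an occasional cell with delayed, stuttering or otherwise atypical firing would not undermine a claim about the majority. Any current steps given during the recordings will show each cell's firing pattern anyway, so separate immunostaining would add little for this purpose.

Yes, she can reasonably conclude that these green cells will be predominantly fast-spiking interneurons, and she should write the routine as planned.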